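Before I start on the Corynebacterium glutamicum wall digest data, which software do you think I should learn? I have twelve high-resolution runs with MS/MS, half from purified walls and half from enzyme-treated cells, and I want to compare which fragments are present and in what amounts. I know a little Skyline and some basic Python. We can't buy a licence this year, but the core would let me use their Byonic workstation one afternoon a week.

I'd learn PGFinder for identification and keep Skyline for quantification, since both are free and suit your experience.

- Deconvolute the runs with MaxQuant, then search in PGFinder at about 10 ppm. Include amidated variants, which are common in C. glutamicum, and your enzyme's expected products. Add sugar-free stems with and without L-Ala, in case cellular hydrolases or your enzyme cut unexpectedly.
- Put the matches into Skyline's molecule interface, inspect the integration across all twelve runs, and compare each fragment's share of total muropeptide signal in Python.
- Save the Byonic afternoons for MS/MS confirmation, checking cross-linked isomers manually because PGFinder's mass matches cannot distinguish them. Check residue order in sugar-free stems too, since a tetrapeptide lacking L-Ala weighs the same as an intact tripeptide.

Start with one purified-wall run and one treated-cell run to settle your search list. Check monoisotopic assignments carefully, as an isotope-picking error can resemble the 0.984 Da amidation difference.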